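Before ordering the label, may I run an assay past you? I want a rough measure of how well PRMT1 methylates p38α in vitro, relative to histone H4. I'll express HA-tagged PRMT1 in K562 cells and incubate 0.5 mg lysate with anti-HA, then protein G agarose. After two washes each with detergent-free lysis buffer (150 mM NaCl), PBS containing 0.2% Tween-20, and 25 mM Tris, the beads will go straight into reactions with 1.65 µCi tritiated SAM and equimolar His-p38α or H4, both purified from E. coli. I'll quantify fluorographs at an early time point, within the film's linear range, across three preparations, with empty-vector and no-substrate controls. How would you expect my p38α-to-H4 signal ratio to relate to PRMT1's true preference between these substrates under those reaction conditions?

With equimolar substrates, early sampling and linear film, the ratio should track PRMT1's relative rate of methyl transfer. Could another methyltransferase ride along and label p38α? It would have to survive six washes and rival an overexpressed, enriched enzyme. Anything sticking to the antibody or agarose would show up in your empty-vector control, and the likeliest enzyme to bind HA-PRMT1 itself is endogenous PRMT1, which has the same specificity. The bacterial substrates also arrive without arginine methylation or a competing PRMT. So I'd expect your background-subtracted ratio to be a fair rough measure of PRMT1's preference under those conditions, probably favouring H4. Go ahead and order the label.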